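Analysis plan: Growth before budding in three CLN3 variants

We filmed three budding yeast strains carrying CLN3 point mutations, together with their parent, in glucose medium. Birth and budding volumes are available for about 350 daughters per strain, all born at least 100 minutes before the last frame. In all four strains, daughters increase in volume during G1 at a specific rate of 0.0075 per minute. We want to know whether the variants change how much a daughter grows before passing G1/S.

The primary outcome will be log volume gain, ln(V_budding/V_birth), compared at matched birth size.

This quantity equals specific growth rate multiplied by G1 duration. It misleads when strains grow at different rates, because a moderately slow daughter keeps roughly normal timing and buds small, as if she lacked an inhibitor. Here all four strains share one G1 growth rate. Gain and duration therefore carry the same information, and the volume comparison answers our question directly.

For each variant, we will take the range common to the central 80% of its birth volumes and the parent's, and form ten bins of equal width. The effect estimate will be the mean of the binwise differences in median gain, variant minus parent. Rank-sum P values from the bins will be combined by Fisher's method, with a threshold of 0.001. Independent parental replicates will set the smallest effect worth reporting.

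Reduced gain will be read as earlier G1 exit, and increased gain as later exit. Since the endpoint is budding, an effect on bud emergence will remain a possible explanation.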